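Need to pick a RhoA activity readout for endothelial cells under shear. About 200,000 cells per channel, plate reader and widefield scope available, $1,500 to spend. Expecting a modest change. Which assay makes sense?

I'd use the colorimetric RhoA G-LISA from Cytoskeleton. It needs roughly 10 to 25 µg of protein per well, reads at 490 nm, and one kit should fit your budget. Your channels should yield around 20 to 50 µg each, so plan on pooling two for duplicate wells.

1. Test the lysis first. You need about 0.5 mg/mL, which may mean passing the same 100 µL of buffer through both channels.
2. Lower baseline activity with a few hours in reduced serum, and give static controls the same medium and handling.
3. Pilot 0, 5, 15, 30 and 60 minutes of shear, since RhoA can both dip and rise. Include thrombin at 1 U/mL for 2 minutes as a positive control.
4. Lyse on ice immediately, clarify and snap-freeze within ten minutes, because GTP hydrolysis can erase a modest difference. Reserve an aliquot for protein measurement and a total RhoA blot.
5. Equalize protein concentrations and compare static and sheared cells at your best time point in four to six independent experiments.

A Rhotekin pull-down needs several hundred micrograms per sample and resolves small changes poorly. A FRET biosensor is better if you expect a localized change that a lysate would average away, but it requires transduction, ratio imaging optics and considerably more setup.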